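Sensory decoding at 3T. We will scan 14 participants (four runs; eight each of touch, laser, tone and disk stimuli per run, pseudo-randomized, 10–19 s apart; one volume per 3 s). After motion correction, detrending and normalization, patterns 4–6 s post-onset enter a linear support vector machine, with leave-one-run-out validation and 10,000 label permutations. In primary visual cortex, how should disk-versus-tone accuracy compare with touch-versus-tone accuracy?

Let's sit inside a patch of primary visual cortex and follow a run. When the disk appears in our receptive field, thalamic input makes us fire within a tenth of a second, and local blood oxygenation peaks about five seconds later. A tone or touch gives us no comparable drive, only weaker feedback, attention and arousal signals. We then wait 10–19 s for the next event, and roughly a minute on average for the next disk. Adaptation has ample time to fade, and breaks between runs add more rest.

Are we still responding when we are measured? Our spikes are over, but the vascular response stays near its peak for several seconds, so sampling every 3 s costs only a little amplitude. The previous trial's undershoot may linger, but pseudo-random ordering spreads it across conditions.

Could we appear informative while doing nothing? The scanner's sound accompanies every condition, and drift has no reason to follow interleaved labels. With balanced classes and whole runs held out, unresponsive voxels should average 50%. One person's 64 trials per comparison can stray by roughly six percentage points, but that shrinks to about two across 14 people, and the permutations estimate this scatter. Nothing here favours one pair of stimuli.

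We should therefore expect disk-versus-tone accuracy to be clearly higher, because it sets direct visual drive against weak modulation. Touch versus tone compares two weak modulations and will probably sit modestly above chance. As rough estimates, we might see 70–90% for the first and 55–60% for the second.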